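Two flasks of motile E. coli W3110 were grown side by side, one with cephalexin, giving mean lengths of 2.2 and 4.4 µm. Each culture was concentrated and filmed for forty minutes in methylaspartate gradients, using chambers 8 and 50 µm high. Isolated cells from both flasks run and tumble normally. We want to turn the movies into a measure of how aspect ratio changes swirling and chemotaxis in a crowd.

The telling detail is that W3110 carries flu, the gene for the self-binding adhesin Antigen 43. When it is expressed, cephalexin elongation can sharply increase aggregation.

To see why this matters, start from what a movie records. Neighbors share a velocity either because fluid couples them or because they are attached. Encounters per cell increase with density, so both contributions vanish on dilution. Normal isolated swimming therefore excludes neither, and a dilute reference cancels neither. With no established correction for attachment, we must eliminate it.

Inspect both cultures after forty minutes at maximum concentration. If they aggregate through Antigen 43, repeat both lengths in Δflu. Establish that the deletion alone preserves swirling and chemotaxis, and that lengthened mutants stay separate and swim properly.

Next, doubling length roughly doubles cell volume, so match volume fractions, from about 0.0005 to 0.1, at each height. Migration shifts cells, so measure density in the field of view. Verify the gradient with dye.

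Now decompose the velocity into Fourier modes ṽ(q). The number of modes in a ring grows as q. Weighting accordingly, and dividing out area A and mean square velocity, gives

E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩).

A vortex spans half a wavelength, so the high-density peak q* corresponds to size π/q*. Independent swimmers contribute a background, so collective amplitude is E(q*) less its dilute value.

Speed enters drift twice, through sensing and through travel. Hence χ = drift/(motile fraction × v₀²). Remeasure speed v₀ at each density, taking the low-q plateau for long cells in differential dynamic microscopy. Divide χ by its own dilute value to remove single-cell advantages, then plot against amplitude. Overlapping curves suggest that length acts through flow.

For dispersed cells, tentatively expect elongation to weaken swirling and preserve more chemotaxis at 50 µm, with little difference at 8 µm.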